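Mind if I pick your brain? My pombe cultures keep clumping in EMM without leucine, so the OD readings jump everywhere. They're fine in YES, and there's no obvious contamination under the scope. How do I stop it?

This is most likely flocculation, which is common in minimal medium. To rescue your readings, add EDTA to an aliquot at 10 to 20 mM, vortex hard and read immediately against a matching blank. Check it under the microscope too, because flocs should disperse, whereas cells joined at their septa won't.

To prevent it, I'd work through these in order:

1. Nutrient stress encourages sticking. Start from a fresh selective plate, preculture in the same EMM, and keep the OD600 below about 0.5. Shake at 200 rpm in flasks no more than a fifth full. Try fresh, filter-sterilised medium, with any other required supplements at 225 mg/L.
2. If you're selecting an nmt plasmid, YES represses it while EMM induces it, so your insert could be responsible. Compare empty vector and a culture with 15 µM thiamine. If those are fine, use a weaker promoter or keep thiamine in until induction.
3. An h90 or mixed mating-type culture agglutinates as nutrients run low. Look for zygotes and asci, check that the nitrogen source went in, and restreak or switch to a heterothallic strain.

If clumps survive EDTA, try five to ten seconds of gentle sonication on the aliquot. Should flocculation persist in the flask, try 100 to 200 mM galactose, which competes with the cell-surface sugars involved, and add it to your controls as well.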